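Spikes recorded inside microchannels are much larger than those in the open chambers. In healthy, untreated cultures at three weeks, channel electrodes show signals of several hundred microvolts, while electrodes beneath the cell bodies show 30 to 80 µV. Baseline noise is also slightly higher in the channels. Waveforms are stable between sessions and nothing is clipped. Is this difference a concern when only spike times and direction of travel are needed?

No, this is expected, and it works in your favour. The narrow channel has a high electrical resistance, so small axonal currents produce much larger voltages than they would in open medium. That resistance also adds thermal noise, which explains the slightly higher baseline. Both of your amplitude ranges are typical of healthy cultures.

Set the detection threshold separately for each electrode, at about five times its noise level, using a median-based estimate so that frequent spikes don't inflate it. Use the same filter throughout, such as 300 to 5,000 Hz, and a dead time of about 1 ms to avoid counting a large, multiphasic spike twice. Time each spike by its negative peak, since threshold crossings shift with amplitude.

For direction, compare electrodes along the same channel and look for a consistent order of arrival. At around 0.5 m/s, electrodes 200 µm apart give a delay of only 0.4 ms, so sample at 20 kHz or more. If they are much closer together, cross-correlating upsampled waveforms gives a finer estimate.

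Channels usually hold several axons, whose spikes can overlap during bursts, so isolated spikes will give you the cleanest direction measurements.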